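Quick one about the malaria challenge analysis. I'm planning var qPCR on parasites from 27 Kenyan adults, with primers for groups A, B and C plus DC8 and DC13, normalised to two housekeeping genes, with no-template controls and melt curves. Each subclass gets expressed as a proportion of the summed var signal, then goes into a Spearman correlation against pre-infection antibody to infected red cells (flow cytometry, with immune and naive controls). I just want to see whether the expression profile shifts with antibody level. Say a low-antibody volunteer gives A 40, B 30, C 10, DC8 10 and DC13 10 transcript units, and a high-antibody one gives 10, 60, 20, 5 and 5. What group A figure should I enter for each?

A parasite reaching the collection tube is a circulating ring, the stage that transcribes var, and it generally expresses one dominant gene. Its lineage has already faced the volunteer's antibodies, which is the selection of interest. It keeps maturing while warm, but shifting the population's profile would take hours of delay or further cycles of switching. Prompt processing should preserve that profile.

After lysis, its transcript may be counted twice, because DC13 genes belong to group A and DC8 genes are typically B/A types. The five signals are therefore not exclusive categories. To change the answer, this overlap would have to alter denominators enough to reorder volunteers. Here both totals are 100, giving group A shares of 40% and 10%. Removing both cassettes entirely gives 40/80, or 50%, and 10/90, or about 11%. A fourfold difference becomes 4.5-fold, with the same order. Close neighbours among the 27 could swap places, but overlap of this size is unlikely to create or erase a substantial Spearman correlation. The same calculation also applies to everyone, so a change in these shares still represents a change in profile.

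The figures to enter are 40% for the low-antibody volunteer and 10% for the high-antibody volunteer. They should be labelled as group A's share of the summed var qPCR signal, which suits the question without implying that they are exact fractions of distinct transcripts or parasites.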